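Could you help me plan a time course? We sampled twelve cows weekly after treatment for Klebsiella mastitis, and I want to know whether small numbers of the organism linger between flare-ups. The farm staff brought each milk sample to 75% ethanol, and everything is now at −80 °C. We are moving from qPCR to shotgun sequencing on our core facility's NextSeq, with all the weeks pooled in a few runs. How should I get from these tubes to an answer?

Build the time course around host DNA depletion. Without it, cow DNA will typically consume more than 95% of each library, and the quiet weeks could look negative simply because Klebsiella was crowded out. Your preservative is no reason to skip this step. Enough bacterial DNA can stay protected through ethanol storage and selective host lysis for scarce cells to be detected.

**Test it first.** That tolerance has been shown only for Brucella with HostZERO, and some loss is possible. Spike negative milk with a little Klebsiella before adding ethanol, and freeze it like your samples. Run it, unspiked milk and a few study samples both with and without depletion. Proceed if depletion lifts Klebsiella reads per million and puts them clearly above background.

**Prepare every week identically.** Mix each thawed tube and centrifuge 4 mL, which holds 1 mL of milk, at 16,000 × g. Take off every trace of supernatant and suspend the pellet in 200 µL of PBS. Follow HostZERO, finishing host removal before you bead beat in a precooled mill at 50 Hz for 3 minutes. Warn the core to expect little DNA and to load a fixed 50 µL into TruSeq Nano preparation whenever the concentration is under 2 ng/µL.

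**Control for side effects.** Sequence blanks from each kit, or reagent Pseudomonadaceae could pass for a bloom after treatment. Save undepleted portions if you care about staphylococci, resistance genes or free DNA, all of which depletion can reduce.

**Size the pools.** Multiply the pilot's target reads per million by the millions of reads each library will receive. If that predicts too few target reads, put fewer libraries in each run.

**Analyze the series.** Assign reads with Kraken2 and check the Klebsiella calls by BLAST. Map them to candidate genomes and select the one with the fewest SNPs per covered base. Subsample reads from a known Klebsiella isolate to learn how many a reliable match takes. Report empty weeks as "not detected", since they do not prove clearance.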